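Quick freezing ought to preserve a gut sample, or so a physiologist would suppose. But scraped and frozen mouse intestinal lining can leave the transporter LAT4 too degraded for blotting, probably because ruptured cells mingle with digestive proteases. The broader point is that putting a reactive mixture away does not ensure getting the same mixture back.

**Problem**

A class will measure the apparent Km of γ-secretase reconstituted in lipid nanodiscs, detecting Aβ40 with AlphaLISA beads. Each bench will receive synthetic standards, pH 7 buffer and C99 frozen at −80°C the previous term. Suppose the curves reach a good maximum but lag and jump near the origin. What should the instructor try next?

**Worked answer**

The plan trusts a material to survive a long pause unchanged, although decay or rearrangement may intervene. C99 stands where the gut sample stood, but its probable trouble is aggregation, so washing away proteases is not the remedy. With detergent-solubilized enzyme and AlphaScreen, frozen C99 can distort low points while leaving the maximum high, apparently because aggregates tether beads together. This related assay is open to the same suspicion, and students could mistake a faulty Km for an effect of the nanodiscs.

The instructor should purify C99 and use it at once, running the old stock in parallel. Synthetic standards would miss the fault, so low-substrate reactions from both need serial dilution. If storage is responsible, fresh substrate should give smoother curves and proportional dilution, in which case purification belongs on the day of the class.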